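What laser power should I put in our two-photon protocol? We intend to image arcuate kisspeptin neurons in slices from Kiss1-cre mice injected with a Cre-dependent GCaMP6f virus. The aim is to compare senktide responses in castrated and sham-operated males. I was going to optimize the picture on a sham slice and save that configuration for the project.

Include castrated tissue before you save anything. In widefield slice imaging of adult Kiss1-cre × ROSA26-CAG-GCaMP6f mice, these neurons are severalfold brighter at rest 5–19 days after gonadectomy, even with a constitutive promoter, and they respond more strongly to senktide. Whether that carries over to viral expression or two-photon excitation is unsettled, but a configuration tuned on shams could cut off your biggest responses.

Start with the widefield approach. Image slices from two or three mice per group at one setting that is unsaturated at rest. Compare background-subtracted fluorescence between events, then apply your strongest stimulus and inspect the peaks for detector saturation.

If castrated peaks fit and sham signals are well above noise, keep that setting. Otherwise, fix dwell time and detector gain, and vary laser power to match baseline histograms. Try a 90th percentile below about 30% of the usable range, and confirm that it leaves enough room on your detector.

Calculate (F − F0)/F0 against resting fluorescence, remembering that resting calcium can affect it. Record power for every slice, compare bleaching, and write whichever rule the pilot supports into your protocol.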